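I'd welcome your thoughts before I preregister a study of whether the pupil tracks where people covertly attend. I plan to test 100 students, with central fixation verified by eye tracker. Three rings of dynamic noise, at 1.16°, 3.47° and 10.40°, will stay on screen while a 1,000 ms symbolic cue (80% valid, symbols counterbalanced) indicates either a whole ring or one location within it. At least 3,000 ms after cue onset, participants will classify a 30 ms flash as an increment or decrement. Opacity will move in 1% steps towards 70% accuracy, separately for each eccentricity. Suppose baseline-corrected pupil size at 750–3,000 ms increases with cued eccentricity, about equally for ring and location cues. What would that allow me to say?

I start with what cognitive pupillometry normally relies on, which is steady gaze and equal light input across conditions. Here fixation is verified, all three rings remain visible, symbols are counterbalanced, and the window closes before the flash. Covert attention to darker regions can itself dilate the pupil, but that would require the rings to differ in brightness, which is easily excluded by matching their mean luminance.

Could the outer ring simply demand more effort? Staircases equate accuracy, which does not guarantee equal effort. Still, they remove the obvious source of a difference, since poorer sensitivity is compensated by a stronger target. Effort would have to rise systematically with eccentricity despite equal success. Monitoring a whole ring should also be more demanding than monitoring one location, so a largely effort-driven pupil ought to distinguish those cues. I consider this an unlikely main explanation, although I would confirm that the staircases converge near 70% without reaching an opacity limit.

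I also wonder whether participants might treat a location cue as indicating its whole ring. With 80% validity and three seconds to prepare, they have good reason to use it properly. Better performance at the cued location than elsewhere on that ring would confirm this.

I think you could say that the pupil is larger when people covertly attend further into the periphery, with display and accuracy matched. The similar effects for rings and locations would favour attended eccentricity over the size of the attended area. I would preregister an equivalence bound for that similarity, and avoid claiming that dilation improves peripheral vision, which this design does not test.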